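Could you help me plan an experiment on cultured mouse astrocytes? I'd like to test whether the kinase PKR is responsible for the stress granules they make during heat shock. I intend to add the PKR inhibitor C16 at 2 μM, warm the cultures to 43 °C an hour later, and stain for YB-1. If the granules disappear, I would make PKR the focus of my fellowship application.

First find out whether phosphorylation of PKR's substrate eIF2α falls. In rat kidney NRK-52E cells, 5 μM C16 suppresses granules with that signal intact and shifts nuclear HuR protein into the cytoplasm. Should heated astrocytes share this behavior, you could pursue the wrong kinase.

Compare heated and unheated cultures, each with vehicle or your C16 dose. Blot phosphorylated eIF2α, count granules, and calculate mean nuclear over mean cytoplasmic HuR intensity, which drops with relocation. If granules vanish while phosphorylation persists, don't credit reduced signaling. Commit to PKR only after genetic depletion confirms its role.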